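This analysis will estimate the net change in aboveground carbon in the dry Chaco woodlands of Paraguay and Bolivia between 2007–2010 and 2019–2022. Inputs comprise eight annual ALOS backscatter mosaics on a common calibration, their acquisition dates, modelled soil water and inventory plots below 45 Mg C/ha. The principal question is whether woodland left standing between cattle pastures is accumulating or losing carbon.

A quick subtraction would report wetter early paths as degradation. Soil-water correction may leave these bands, probably partly because the mosaics were adjusted before release.

We will therefore derive annual relative change for all 16 year pairs. Within moving 240 × 90 km windows, path combinations will be flagged when either change quartile, or the wooded share exceeding the all-pair median, falls outside its 10th–90th percentiles. Majority-flagged areas will be masked, and period composites will weight years by pairs retained. Because these thresholds come from one region, we will vary them and inspect path boundaries.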